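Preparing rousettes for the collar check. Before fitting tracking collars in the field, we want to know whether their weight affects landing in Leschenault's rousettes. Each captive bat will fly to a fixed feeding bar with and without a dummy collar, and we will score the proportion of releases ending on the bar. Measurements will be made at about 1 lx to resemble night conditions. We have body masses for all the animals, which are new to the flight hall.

Teach the bar's location with the lamps on, and introduce night lighting afterwards. The related Egyptian fruit bat may fail to learn a perch in dim light even though it can use a known one there, probably because sight reveals the layout over a greater range than sonar. Working at 1 lx from the outset could leave you without a baseline for the collar comparison. The evidence is slight and comes from that other species, so follow each animal's daily scores to check that the sequence suits yours.

1. Secure the bar and mark its position. A bat flying from memory can miss a target moved by only a hand's length.
2. Set the hall to about 28 lx and allow free flight until the bats find the food. This gives them a view of the whole space while they learn.
3. Hang unreachable food elsewhere, so that odour alone does not identify the bar.
4. Keep the lamps on and release from varied places, which discourages a single memorised route. Give three minutes of rest after landings.
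5. Continue until each bat succeeds on 80% of releases on two consecutive days, since one good day may be luck.
6. Reduce the light to 1 lx, leave the layout alone, and train to the same standard. Let each animal take the time it needs, because passing in the light does not establish readiness in the dark.
7. Accept landings that take several approaches, and tally direct ones separately. Demanding a clean first approach could exclude trained bats.
8. If an animal stalls, try further lit practice or dimming in stages. Both are sensible, although neither has been tested.
9. Begin the collar comparison only after the dim pass, so that unfinished learning is not mistaken for an effect of load.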